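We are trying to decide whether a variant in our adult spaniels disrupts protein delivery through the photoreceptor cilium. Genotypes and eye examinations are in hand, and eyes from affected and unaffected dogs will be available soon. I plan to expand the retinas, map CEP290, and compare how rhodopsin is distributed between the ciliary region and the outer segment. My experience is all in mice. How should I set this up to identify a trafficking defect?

The usual choice, 15 minutes in 4% paraformaldehyde, lets dog outer segments rupture and balloon, so displaced rhodopsin could masquerade as faulty trafficking beside a normal-looking cilium. Instead, give every eyecup 3 hours at 4%, then 24 hours at 2%. Expect better outer segments, with expansion still about fourfold and CEP290 in its usual position. Retain the 90-minute SDS denaturation at 95°C. Because the schedule has had little validation, confirm outer segment shape and any apparent rhodopsin redistribution in unexpanded sections before attributing either to the variant.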